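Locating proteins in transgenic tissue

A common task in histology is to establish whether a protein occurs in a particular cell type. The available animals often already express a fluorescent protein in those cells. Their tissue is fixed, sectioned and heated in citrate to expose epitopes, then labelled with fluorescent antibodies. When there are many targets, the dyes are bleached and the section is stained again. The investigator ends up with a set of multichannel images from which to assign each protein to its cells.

Before choosing dyes, find out whether the reporter still shines after processing. Heat seems certain to destroy it, and in fixed zebrafish retina, 20 minutes at about 100°C in 10 mM sodium citrate, pH 6, can indeed quench GFP. YFP and DsRed, however, can survive both this and chemical bleaching. YFP is then read as Alexa Fluor 488, and DsRed as a 555 dye. All the apparent staining in a marked cell may come from its reporter.

The first two steps matter most.

1. Image unstained sections before and after the exact treatment, at the exposure intended for staining. Use a treated non-transgenic sibling to judge autofluorescence.
2. Unless the reporter falls to background, keep its channel as a cell marker throughout. With YFP, detect the target in far-red or stain non-transgenic siblings.
3. Where GFP is quenched, reuse its channel. Recover the marker with anti-GFP in the final round, since that boosted signal can be hard to remove.
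4. Test inactivation dye by dye. Lithium borohydride at 1–2 mg/ml for 30 minutes under white light bleaches CoraLite dyes and reduces Alexa Fluor 488 and 647. Alexa Fluor 555 resists it, but yields to 20–30 minutes in citrate at 60°C. Image afterwards for carryover.
5. Put weak targets early and persistent labels last. If primaries share a host, use secondaries only in round one and direct conjugates thereafter. Register the rounds with DAPI.
6. Accept expression in marked cells only when it appears in a separate channel or in non-transgenic tissue, and vanishes without the primary. Only a no-primary control from the reporter line can expose leftover fluorescence.

This guidance rests on qualitative evidence from larval retina, and experience elsewhere is mixed. Whether survival depends on the protein variant or its abundance is unknown. Perform step 1 for every line, especially with adult tissue, other fixatives, or blue and cyan reporters.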